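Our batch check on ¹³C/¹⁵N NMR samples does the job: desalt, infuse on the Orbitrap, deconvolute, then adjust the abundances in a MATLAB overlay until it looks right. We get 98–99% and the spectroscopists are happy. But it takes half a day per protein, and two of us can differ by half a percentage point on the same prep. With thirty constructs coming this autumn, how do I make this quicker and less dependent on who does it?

Replace the manual overlay with a least-squares fit, since matching by eye is the likeliest source of that half point. Have one script take the sequence and spectrum, simulate envelopes from 95 to 100% enrichment in 0.05% steps, and fit only scale and baseline at each step. Use a direct centroid calculator such as emass, since MATLAB's isotopicdist can misplace peaks near full enrichment. Compare isotope peak intensities in three strong charge states before deconvolution, which can distort the envelope. Report the best value, the spread between charge states, the mass error and a residual plot.

Fit one combined enrichment, because the intact envelope barely distinguishes missing ¹³C from missing ¹⁵N. If you need both, measure a ¹⁵N-only prep made with the same ammonium chloride and fix nitrogen at that value, or examine isotopic fine structure in small tryptic peptides. You can also fit both together on large, intense peptides if measured and simulated masses are good to 1 ppm, since the two isotope shifts differ by only 6.3 mDa. Use full-precision isotope masses and the exact construct, including tag remnants and disulfides. With 500 carbons and nitrogens, a 1 Da mistake shifts the answer by 0.2 points.

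Fix the acquisition too. I'd use 2–5 µM protein in 50% acetonitrile with 0.1% formic acid, resolution of 120,000 or more, a modest, constant AGC target and one minute of averaging. Desalt in parallel or, if you have an autosampler, queue ten-minute runs on a C4 trap with blanks between them. Convert the files with msconvert and process the whole folder at once.

For proteins too large to resolve isotopically, use the average mass. Enrichment is approximately the observed shift from the all-light mass divided by the shift for complete labeling. This also makes a quick cross-check, although adducts bias it upward.

Before autumn, have both of you run the script on five old datasets, then independently desalt and measure one prep to reveal any remaining handling differences. Agree on a pass mark with the spectroscopists, say 98%, and keep aliquots of that prep as a control for each batch. You should then only need to inspect samples that fail or fit poorly.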